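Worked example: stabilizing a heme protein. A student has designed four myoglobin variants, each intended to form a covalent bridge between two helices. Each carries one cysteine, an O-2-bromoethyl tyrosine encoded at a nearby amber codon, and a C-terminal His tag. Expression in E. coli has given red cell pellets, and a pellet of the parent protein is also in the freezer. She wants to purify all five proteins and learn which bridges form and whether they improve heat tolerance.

The electrophile here is O-2-bromoethyl tyrosine, a comparatively unreactive residue that is compatible with His tags. With chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, tagging and nickel purification can give dimers and oligomers even at good sites, so those proteins are best made tag-free and purified by ion exchange. The student uses none of those residues, and ordinary nickel purification is appropriate. Her C-terminal tag also selects for full-length protein, because chains that terminate at the amber codon never acquire it.

1. Lyse each pellet in cold 50 mM phosphate, 300 mM NaCl and 10 mM imidazole at pH 8.0, and clarify by centrifugation.
2. Load the supernatant onto nickel resin. Wash with the same buffer containing 20 mM imidazole, and elute with 250 mM imidazole.
3. Pool the red fractions and exchange them into 50 mM potassium phosphate, pH 7.0, using a 10 kDa filter.
4. Run reducing SDS-PAGE with the parent in an adjacent lane. A bridge between residues far apart in the chain usually makes the denatured protein migrate faster. Divide the intensity of that band by the total for all myoglobin bands in the lane to estimate the stapled fraction.
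5. Confirm the assignment by intact mass spectrometry. Closure releases hydrogen bromide, so the product is about 81 Da lighter than the open variant. This check is especially useful for short loops, which may barely shift on a gel.
6. If open monomer remains, incubate a portion overnight near pH 8.5 and measure it again.
7. Determine melting temperature, heme retention and activity for each variant and the parent under matching conditions.

The student can take these results at face value when comparing her designs. She should choose a variant that gains stability while retaining useful activity, since complete bridge formation guarantees neither.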